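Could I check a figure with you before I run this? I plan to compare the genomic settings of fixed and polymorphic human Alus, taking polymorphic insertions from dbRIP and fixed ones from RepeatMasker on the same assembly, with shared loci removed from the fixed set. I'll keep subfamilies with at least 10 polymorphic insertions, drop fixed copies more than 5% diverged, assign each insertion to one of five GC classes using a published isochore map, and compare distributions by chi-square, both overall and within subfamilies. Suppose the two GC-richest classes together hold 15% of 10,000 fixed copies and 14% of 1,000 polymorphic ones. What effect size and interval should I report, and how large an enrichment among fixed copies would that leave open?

I start with a difference of 1 percentage point. Its standard error is the square root of (0.15 × 0.85/10,000 + 0.14 × 0.86/1,000), or 1.15 points, dominated by the smaller set.

Could the isochore map distort that? Both sets share the same assembly and boundaries, so misclassification should largely affect them alike. It could blur a real contrast somewhat, but creating or erasing a substantial one would require the sets to fall differently within the disputed regions. I see little reason to expect that after pooling two classes.

What cancels less automatically is discovery, since dbRIP compiles varied surveys while RepeatMasker scans the whole assembly. A 10% relative bias towards GC-rich regions would move the ratio by about 10%. That is comparable to the sampling error, and checking against only the genome-wide surveys would address it. Some supposedly fixed copies will also be uncatalogued polymorphisms, but even 20% contamination would only turn an observed ratio of 1.07 into about 1.09.

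I would report 15% versus 14%, a difference of 1.0 percentage point (95% interval about −1.3 to +3.3), or a fixed-to-polymorphic ratio of 1.07 (about 0.91 to 1.26), with p about 0.4. That shows no detectable enrichment, while leaving open roughly a 25% relative enrichment of fixed copies in the two GC-richest classes. The interval covers sampling error and applies to these young subfamilies. Your within-subfamily comparisons will show whether differing subfamily composition affects the pooled figure.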